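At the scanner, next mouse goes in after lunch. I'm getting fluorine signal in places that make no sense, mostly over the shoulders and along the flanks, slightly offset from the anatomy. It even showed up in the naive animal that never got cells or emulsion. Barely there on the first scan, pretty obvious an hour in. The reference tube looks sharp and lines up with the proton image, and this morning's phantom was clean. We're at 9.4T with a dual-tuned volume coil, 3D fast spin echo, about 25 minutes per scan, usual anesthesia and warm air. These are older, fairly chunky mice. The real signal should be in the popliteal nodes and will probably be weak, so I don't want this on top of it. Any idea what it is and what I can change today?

It's almost certainly isoflurane, assuming that's your usual anesthetic (sevoflurane does the same). It accumulates in fat, which explains the shoulders and flanks, the buildup and the naive mouse. Its chemical shift differs from your tracer's, so it appears displaced along the readout direction.

The cleanest fix today is injectable anesthesia, if your animal protocol covers it. Ketamine at 80 to 100 mg/kg with xylazine at 10 mg/kg IP typically gives 30 to 45 minutes, so place a line for a ketamine-only top-up at about a third of the dose. Skip isoflurane induction, dose fat older mice conservatively, and keep oxygen, warming and respiratory monitoring on. Use a mouse that hasn't had gas today, since it lingers for hours.

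If you have to stay on isoflurane:

- Keep induction short, maintain at around 1 to 1.5% as depth allows, and run fluorine straight after the localizer.
- Use narrowband excitation centered on the tracer. Isoflurane resonates near -81 and -87 ppm, so with PFPE or crown ether near -91 to -92 ppm, the closer peak is only about 1.5 to 2 kHz away. Try a 1 to 1.5 kHz shaped pulse with the slab gradient off, or you'll just excite isoflurane in a shifted slab. Shim well, check that the reference keeps its signal, and read out head to foot to avoid wraparound. This is harder with PFOB, whose CF3 peak is close to isoflurane's.

To confirm, take a one-minute unlocalized fluorine spectrum of a mouse that has been on gas for a while, ideally the naive one, and look for those two peaks.

The popliteal nodes sit in fat pads, so a spot in the right place could still be anesthetic. For any doubtful one, repeat with the readout gradient reversed or its axis swapped. On-resonance tracer stays put, while isoflurane moves.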